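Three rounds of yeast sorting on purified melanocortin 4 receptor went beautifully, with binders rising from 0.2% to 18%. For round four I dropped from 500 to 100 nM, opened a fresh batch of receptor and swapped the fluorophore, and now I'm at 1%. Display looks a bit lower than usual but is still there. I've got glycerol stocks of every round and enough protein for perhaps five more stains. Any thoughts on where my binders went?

Your binders are almost certainly still in the round three stock, but some may never have been receptor binders. I'd consider these causes, in this order.

1. You enriched binders to the old fluorophore or detection reagent, which is common after three rounds with the same label. If so, return to round two, deplete against that reagent and alternate labels each round.
2. The binders are real but weak. Early clones often have micromolar affinities, so a fivefold drop can push most below the gate. Sort at 500 nM, then step down to 250 nM.
3. The new receptor is poorly folded or labelled. Check SEC and labelling, and match the old ligand, detergent and calcium, which supports agonist binding at MC4R.

Lower display probably contributes but is unlikely to explain an 18-fold fall. Regrow round three, covering at least ten times its diversity, induce freshly in galactose for 24 to 48 hours at 20 to 25°C, and score binding among displaying cells only.

First, stain with each detection reagent alone, or an irrelevant protein carrying each dye if you label directly. This costs no receptor, and a large positive population with the old label identifies the culprit. Then use three small stains, about a million cells in 50 µL each.

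1. Test the new batch at 500 nM with the old label. Recovery to about 18%, with a clean control, clears the batch. Failure points to the protein, so remake it before sorting.
2. Test 500 nM with the new label. Loss here implicates label binders or dimmer detection.
3. Test 100 nM with the new label. Loss only here means weak affinity.

Keep the remaining protein for sorting, and collect that 1% if it sits clearly above background. Having survived a new batch, a new label and a lower concentration, it may contain your best clones, so sequence a few dozen.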